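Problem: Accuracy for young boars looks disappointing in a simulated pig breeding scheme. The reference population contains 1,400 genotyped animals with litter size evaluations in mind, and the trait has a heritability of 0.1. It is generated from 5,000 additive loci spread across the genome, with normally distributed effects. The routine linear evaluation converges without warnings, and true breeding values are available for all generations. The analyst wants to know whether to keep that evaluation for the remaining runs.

Keep the usual linear evaluation, GBLUP, and check it in the ordinary way.

There is a case for changing models when a trait has only about 50 QTL. A handful of loci then carry much of the genetic variance, and a tuned random forest can concentrate on nearby markers and beat GBLUP even under pure additivity. A reference of 1,000–2,000 animals and a heritability of 0.1 favour that advantage.

This trait, however, has 5,000 loci, so there is no sparsity to exploit. Forest accuracy drops as loci are added, by roughly a tenth on the correlation scale between 50 and 5,000, while GBLUP's stays nearly level. Giving every marker the same prior variance suits this trait. Support vector regression is unlikely to help either, and residual neural networks need few QTL and far more animals to pull ahead.

Proceed as follows.

1. Confirm that genotypes, records and true values are matched to the right animals.
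2. Code genotypes as 0, 1 or 2 and subtract twice each marker's allele frequency p to obtain Z. Build the relationship matrix G = ZZ′/[2Σp(1−p)].
3. Fit the records with the appropriate fixed effects and a random breeding value whose covariance is G times the additive variance. Check that the variance components are consistent with the simulated heritability.
4. Predict boars from a later generation, and correlate their predictions with their true breeding values. Repeat over about 20 replicates and report the mean with its standard error.
5. Regress true on predicted values. Expect a slope near one, and revisit the variance components and genotype coding if it is consistently far off.

If these checks pass, the modest accuracy reflects the limited information in 1,400 noisy records. Continue the runs with GBLUP, and add recorded reference animals if the scheme needs more accuracy.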